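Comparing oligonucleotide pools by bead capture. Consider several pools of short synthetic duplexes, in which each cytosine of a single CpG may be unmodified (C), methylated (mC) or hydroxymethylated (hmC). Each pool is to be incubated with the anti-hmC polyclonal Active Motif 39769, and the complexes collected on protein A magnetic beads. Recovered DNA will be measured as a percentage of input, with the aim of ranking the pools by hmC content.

Beads recover only what the antibody binds. On short duplexes, this polyclonal binds hmC opposite mC or hmC, but barely binds hmC opposite C. A pool rich in hmC/C therefore leaves much of its hmC in the supernatant and ranks too low. An mC/mC control gives no warning, because it shows the expected low recovery.

Separating the strands removes this dependence. Denature each diluted pool completely at 95°C, chill it rapidly to limit reannealing, and then add antibody and beads. Rank the pools by recovery from the single-stranded material.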